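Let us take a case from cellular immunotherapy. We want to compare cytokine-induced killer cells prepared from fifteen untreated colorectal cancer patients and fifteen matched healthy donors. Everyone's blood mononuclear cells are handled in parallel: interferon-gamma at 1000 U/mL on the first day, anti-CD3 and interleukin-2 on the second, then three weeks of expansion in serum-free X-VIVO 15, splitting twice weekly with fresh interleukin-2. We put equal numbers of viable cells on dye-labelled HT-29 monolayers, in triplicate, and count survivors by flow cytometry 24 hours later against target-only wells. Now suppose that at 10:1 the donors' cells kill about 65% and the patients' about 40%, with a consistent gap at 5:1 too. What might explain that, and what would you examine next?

Three weeks of expansion produces a mixture of CD3+CD56+ cells, conventional T cells and a few NK cells. Equal viable counts therefore need not contain equal numbers of effective killers. Killing of HT-29 depends substantially on NKG2D recognition, adhesion and granule release, so a patient deficit could reflect either fewer cytotoxic cells or weaker activity per cell.

Serum-free culture could conceivably distort the comparison, since medium affects expansion and cytotoxicity. However, X-VIVO 15 is routinely used to grow these cells, both groups receive it, and 65% killing shows that it supports functional effectors. To create a 25-point gap, it would have to disadvantage patient cells selectively and strongly, and nothing here suggests that. It may shift absolute killing, but is unlikely to explain the difference.

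Alloreactivity against HT-29 could also contribute. Both groups are allogeneic to the line, though, and these cultures kill largely without MHC restriction. HLA differences should mainly add scatter among individuals, rather than separate two groups of fifteen at both ratios.

The likeliest reading is that patient blood yields a less cytotoxic product under this protocol, probably through differences in starting populations or lasting cancer-associated dysfunction. First examine fold expansion and the proportions of CD3+CD56+, CD8+ and NK cells, relating these to each person's killing. Then measure NKG2D, DNAM-1, perforin, granzyme B and target-induced CD107a, alongside PD-1, TIM-3 and TIGIT. Starting samples can be checked for regulatory T cells and suppressive monocytes. The most informative experiment is to sort CD3+CD56+ cells and retest equal numbers, with and without NKG2D blockade. A gap that disappears points to composition, whereas one that persists points to weaker function per cell.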